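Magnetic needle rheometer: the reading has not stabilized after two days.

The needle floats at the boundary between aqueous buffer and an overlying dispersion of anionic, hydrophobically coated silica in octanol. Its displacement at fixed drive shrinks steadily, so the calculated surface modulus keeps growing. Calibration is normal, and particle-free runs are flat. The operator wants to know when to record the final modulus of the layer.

The likely cause is sediment dragging on the needle. Oil/water interfaces usually carry negative charge and can repel anionic particles despite their coating. As octanol takes up water, however, the particles can clump and fall onto the interface. The needle cannot separate their resistance from that of an adsorbed layer.

Do not rely on presaturation as a cure. It supplies the destabilizing water immediately and may worsen the drift, so a rise that persists is no evidence of adsorption. Stokes estimates for individual particles also mislead, because clumps sink far faster.

1. Test the effect of water first. Prepare dispersions in dry, partly wet and saturated octanol, and another in dry octanol above buffer. Record haze and supernatant concentration over a whole run. Copy the cell's material and oil depth, as settling may not show in plastic tubes.

2. Calculate the deposit in monolayers, N ≈ ΔcH/(0.6ρd), from the lost mass concentration Δc, oil depth H, particle density ρ and diameter d, in consistent units. Even a few percent lost can mean many layers.

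3. If wetter samples settle more, reload with dried oil and use only readings taken before appreciable deposit forms. Never present amplitude sweeps on sediment as properties of a film.

4. Compare pendant drop tensions with and without particles at several pH values, preferably including cationic particles as a positive control. Lower tension supports adsorption if impurities are ruled out. Equal tension cannot rule out a sparse layer.

5. Where there is haze, equal tension and no plateau, record probable sedimentation without evidence of spontaneous adsorption. Do not quote a final film modulus.

Support for this diagnosis is indirect and limited to one silica/octanol system, and the effect of presaturation on the modulus is inferred. Use step 1 to set your own time limit.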